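When two mechanisms can each sustain an outcome, losing one may change little. The adhesion protein vinculin, for example, is held shut by two internal contacts. Weaken just one and it still fails to form droplets with its partner talin, because the other keeps it closed.

Similarly, disabling a sorting factor in the Golgi, the cell's dispatch centre, may barely slow the departure of cargo. Tubules drawn out along microtubules remove it instead, apparently unsorted, so the factor seems unimportant.

**Worked case**

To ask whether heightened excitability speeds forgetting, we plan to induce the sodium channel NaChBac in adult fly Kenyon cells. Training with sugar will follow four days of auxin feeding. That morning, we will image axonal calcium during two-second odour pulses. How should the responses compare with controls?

Calcium, like closure or departure, is an outcome that doesn't identify its cause, so a surviving mechanism can cover for a failed one. Spikes correspond to the weakened contact or disabled sorter. The survivor is probably slow NaChBac depolarisation, boosted by local compensation. Expect normal responses, falsely suggesting healthy firing.

In this particular cell type, axonal calcium recovers by four days while spikes remain nearly absent. Rather than disabling the second route, measure the first directly. At the training time point, patch about ten cell bodies per group, hold near −60 mV, and count fast spikes against injected current. Failing that, image odour responses in cell bodies.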